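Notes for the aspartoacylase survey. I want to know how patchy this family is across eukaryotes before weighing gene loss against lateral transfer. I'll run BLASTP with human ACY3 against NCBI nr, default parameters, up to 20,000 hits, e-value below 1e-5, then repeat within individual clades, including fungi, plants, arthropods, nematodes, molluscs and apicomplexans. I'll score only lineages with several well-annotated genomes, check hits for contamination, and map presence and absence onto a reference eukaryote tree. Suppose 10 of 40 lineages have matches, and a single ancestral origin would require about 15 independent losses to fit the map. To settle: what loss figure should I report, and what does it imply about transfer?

Let's ask what a blank on our map means. It means that nothing scored well enough against one human protein of about 320 residues. In a database as large as nr, our cutoff needs roughly 55 to 65 bits, corresponding to something like 25 to 30% identity over much of the protein. Human ACY3 and its paralogue ASPA are already only about 40% identical, while our deepest comparisons span well over a billion years.

Now we set divergence against that margin. Purely as an illustration, if identity decays towards a 15% floor, a protein accumulating one substitution per variable site retains about 45%, while two leave about 27% and three about 19%. A two- or threefold rate difference can therefore turn a clear hit into an absence. Conserved enzymes often stay detectable, so many blanks may be real, but this fold can keep its zinc-binding and catalytic residues while most of the sequence changes. Good annotation and contamination checks cannot recover such relatives, and smaller clade databases gain us only several bits.

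Could the 20,000-hit limit run out first? Vertebrate and bacterial sequences might crowd the global list, but the searches within clades largely remove that problem. Sensitivity matters more, because just a few recovered lineages could move our count, downwards by filling isolated gaps or upwards by splitting a large absent clade.

So we should not report 15 as the number of gene losses. We can report BLASTP matches in 10 of 40 lineages, requiring about 15 losses only if every nondetection is real and the gene was ancestral. We then search with a profile HMM and diverse queries, check unannotated genomic sequence, separate true family members from related succinylglutamate desuccinylases, and recount. Even 15 real losses are plausible for a dispensable enzyme over this timescale, so the figure does not establish transfer. That needs a well-supported gene tree, for example one nesting separate eukaryotic groups within different bacterial clades.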